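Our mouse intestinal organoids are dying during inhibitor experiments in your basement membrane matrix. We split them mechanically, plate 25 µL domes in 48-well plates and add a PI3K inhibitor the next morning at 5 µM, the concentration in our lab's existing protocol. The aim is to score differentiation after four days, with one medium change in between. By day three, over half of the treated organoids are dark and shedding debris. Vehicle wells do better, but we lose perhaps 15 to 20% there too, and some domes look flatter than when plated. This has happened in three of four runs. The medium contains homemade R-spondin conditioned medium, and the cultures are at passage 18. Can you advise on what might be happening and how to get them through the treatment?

The likeliest cause is that 5 µM is too much for freshly split organoids, which depend on PI3K signaling to survive while they reseal. Let them recover for two to three days, until they begin budding, then try 0.1, 0.3, 1 and 5 µM, with DMSO matched at 0.1% or less. Potency varies widely between inhibitors, so choose the lowest dose that clearly reduces phospho-Akt after about two hours.

The vehicle losses and flattening suggest that soft domes are adding stress, usually because leftover medium has diluted the matrix. Remove as much liquid from the pellet as possible and keep the final matrix at 75% or more. Use an aliquot thawed on ice, plate onto prewarmed plastic, and let the domes set inverted for 15 to 20 minutes at 37°C before adding warm medium down the wall.

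Weak R-spondin could also explain the background deaths, particularly if controls bud poorly. Check whether your one good run used a different batch, and compare the current one with a proven batch or 500 ng/mL recombinant R-spondin 1. Passage 18 alone is not a concern for mouse intestinal organoids.

You can separate these causes on one plate. Run the titration starting on day one and day three, with triplicate domes of roughly 50 to 100 fragments, refreshing medium and drug after 48 hours. Add vehicle wells with recombinant R-spondin, untreated wells to check for solvent toxicity, and cell-free domes of undiluted matrix. If those cell-free domes also flatten, try another lot and send us the lot number and storage details. If controls still die in firm domes with good R-spondin, test for mycoplasma and thaw an earlier vial.

Should every dose that suppresses phospho-Akt still kill established organoids, treat for 24 to 48 hours and wash out, or score at day two. Include a viability stain, since selective loss of progenitors can look like increased differentiation.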